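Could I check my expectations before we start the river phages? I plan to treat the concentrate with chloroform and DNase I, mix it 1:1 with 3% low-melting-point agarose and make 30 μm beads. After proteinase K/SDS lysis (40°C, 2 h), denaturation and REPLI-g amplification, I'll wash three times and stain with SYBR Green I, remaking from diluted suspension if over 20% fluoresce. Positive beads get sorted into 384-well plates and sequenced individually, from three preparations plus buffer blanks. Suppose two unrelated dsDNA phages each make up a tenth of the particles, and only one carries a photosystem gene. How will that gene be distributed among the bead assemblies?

The gene's distribution depends on whether each bead keeps one particle's DNA to itself, and on how much of that DNA you recover.

Shared beads are the first concern. At your limit of 20% positives, Poisson loading gives about 0.22 amplifiable particles per bead, so roughly 11% of positive beads hold more than one. However, a bead containing the non-carrier has only about a 2% chance of also containing the carrier. Those beads should usually show both phages' contigs, so they are recognisable. Heavy aggregation could raise that figure, but nothing here suggests that these two would stick together preferentially.

DNA could also move between beads. DNase removes most free DNA beforehand, and 1.5% agarose largely retains phage-length genomes and their branched amplification products. Leakage would have to be extensive to erase the association, and would tend to make most beads fluoresce. Trace stray reads are more plausible than well-covered foreign contigs.

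The larger effect is uneven amplification. Starting from one genome copy, REPLI-g overamplifies some regions and misses others, so a true carrier can yield an assembly without the gene. This reduces detection within the carrier group, but does not move the gene to the other phage.

You should therefore see the gene confined almost entirely to the carrier's assemblies, often on contigs with its other genes. Assuming similar recovery, each phage will account for roughly a tenth of positive beads. The fraction of carrier assemblies containing the gene should roughly track their completeness, so 60% average recovery would put it in about 60% of them, or 6% of all assemblies, apart from any other carriers in the river. The second phage's assemblies should lack it, except for the occasional mixed bead. Your design can assign the gene to the right phage, but absence from a partial carrier assembly is not evidence of gene loss.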